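A hasty reader might take a yeast mutant's high repair score for efficient repair. The score divides colonies from cut DNA by colonies from an intact circle. In Pif1-deficient cells, a circle with telomere repeats performs badly, probably through poor establishment or maintenance, and that inflates the score.

Likewise, a bat may seem rarely torpid when its temperatures are judged against its preflight skin reading. At cold sites that reading can itself be low, concealing the torpor. Both comparisons fail because their standard has shifted.

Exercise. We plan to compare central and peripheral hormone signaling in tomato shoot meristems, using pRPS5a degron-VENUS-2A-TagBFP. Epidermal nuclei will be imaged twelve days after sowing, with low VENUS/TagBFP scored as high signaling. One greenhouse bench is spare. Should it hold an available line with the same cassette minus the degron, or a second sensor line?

Solution. One internal standard must serve two kinds of cell, so any regional change in its relation to the signal will masquerade as an effect. TagBFP matches the circle and the preflight reading.

In Arabidopsis inflorescence meristems, this reporter's ratio drops centrally without a degron, for unknown reasons, overstating stem-cell signaling. Tomato may or may not share the bias, but a second sensor line would simply repeat it if so.

Choose the degron-free line. Image it identically and map its ratios relative to each meristem's peripheral median. A flat map would support the usual reading. If it dips, require a convincingly deeper dip in the sensor before claiming higher central signaling.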